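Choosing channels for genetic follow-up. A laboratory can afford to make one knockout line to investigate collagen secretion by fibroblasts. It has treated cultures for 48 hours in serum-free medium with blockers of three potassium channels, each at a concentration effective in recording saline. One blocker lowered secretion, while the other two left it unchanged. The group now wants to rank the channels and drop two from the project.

A concentration that silences a channel in saline may block it only weakly in culture medium, even without serum and within minutes. Ranking these results could therefore favor whichever drug stayed active and discard the most important channel.

Before ranking, prepare each blocker from its saline dose to several tens of times higher. Test each concentration on voltage-clamped cells in fresh saline, in medium incubated for 15 minutes, and in medium kept with fibroblasts for 48 hours. Include drug-free medium, and calculate percentage block as 100 × (1 − current with drug / current without drug). Evidence on potency loss is too limited to supply a general correction, and some doses may need no increase.

Repeat the collagen assay with doses reaching strong block after full incubation, checking that secretion follows block. Control higher doses with a second blocker, cell counts, another secreted product, and a line expressing related channels but lacking the target.

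Demote a channel only if secretion persists under verified strong block. Otherwise, it remains a knockout candidate.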